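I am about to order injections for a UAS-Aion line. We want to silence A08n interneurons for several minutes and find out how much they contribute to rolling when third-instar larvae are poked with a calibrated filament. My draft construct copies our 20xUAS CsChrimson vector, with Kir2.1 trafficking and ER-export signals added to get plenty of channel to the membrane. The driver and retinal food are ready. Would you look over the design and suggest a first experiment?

Change the backbone to a 5xUAS vector such as pUAST-attB before ordering. With those signals, five copies can silence larval nociceptive interneurons, whereas twenty can depress the response before illumination. Light might still produce a significant drop, but you would underestimate what A08n contributes. The attP2 site is a workable choice, though not necessarily the best.

Make your first experiment a comparison of unlit, retinal-fed larvae with driver-only and effector-only controls. If rolling differs, exclude stray light, including the microscope lamp, then give 595 nm light and retest. A lasting deficit calls for less expression.

Next, score rolling before activation, after about 5 seconds of 460 nm light at 8 mW/cm², and after closure at 595 nm. Include A08n driving Kir2.1 as a benchmark. Keep the line if it starts normal, inhibits well, and recovers.

The case for 5xUAS is narrow and does not extend to KCR1, which should start at 20xUAS. If your inhibition is weak despite ample retinal and light, try more copies at the same site and recheck unlit rolling.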